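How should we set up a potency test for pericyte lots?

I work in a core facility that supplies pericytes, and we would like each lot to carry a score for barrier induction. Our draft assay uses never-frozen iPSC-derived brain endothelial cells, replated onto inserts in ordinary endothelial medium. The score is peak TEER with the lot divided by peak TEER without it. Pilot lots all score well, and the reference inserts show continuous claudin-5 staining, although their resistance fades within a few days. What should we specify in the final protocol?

Above all, specify 10 µM Y-27632 during the first 24 hours after replating. This ROCK inhibitor is often saved for thawing, but fresh cells also attach and spread better with it. Leaving it out can cost roughly half the reference TEER and make the barrier fade early, while junction staining still looks normal. Pericytes can repair the shortfall, so a lot could score about two without tightening a well-plated barrier at all.

I would write the protocol this way.

1. Lift the endothelial cells with Accutase for 15–20 minutes. Make a single suspension in endothelial medium containing the inhibitor.
2. Dispense onto inserts coated with collagen IV and fibronectin, starting at 3 × 10⁶ cells/cm². That density may need tuning.
3. Exchange the upper and lower medium for inhibitor-free medium at 24 hours.
4. Then transfer test inserts into wells holding each lot, at roughly one pericyte to five endothelial cells. Feed everything endothelial medium, since pericyte medium may not sustain the barrier. Never put pericytes on the endothelial seeding face, where they can abolish most of the resistance.
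5. Take daily readings for seven days from duplicate inserts, repeating with at least three independent endothelial differentiations. TEER is the blank-subtracted resistance multiplied by insert area.
6. Put absolute peaks on the certificate, along with time courses scaled to the matching monoculture peak.

Before adopting the score, run inserts with and without inhibitor, each with and without pericytes. This matters because the evidence covers few cell sources, and reported pericyte effects vary. A lot earns an enhancement claim by beating a strong, lasting, inhibitor-treated reference. If it only brings untreated cells up to about that reference, its activity is rescue.

Should your users want rescue measured, omit the inhibitor on purpose, include pericyte-conditioned endothelial medium as another condition, and label the score accordingly. Neither score establishes how a lot will perform with primary or immortalized endothelium.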